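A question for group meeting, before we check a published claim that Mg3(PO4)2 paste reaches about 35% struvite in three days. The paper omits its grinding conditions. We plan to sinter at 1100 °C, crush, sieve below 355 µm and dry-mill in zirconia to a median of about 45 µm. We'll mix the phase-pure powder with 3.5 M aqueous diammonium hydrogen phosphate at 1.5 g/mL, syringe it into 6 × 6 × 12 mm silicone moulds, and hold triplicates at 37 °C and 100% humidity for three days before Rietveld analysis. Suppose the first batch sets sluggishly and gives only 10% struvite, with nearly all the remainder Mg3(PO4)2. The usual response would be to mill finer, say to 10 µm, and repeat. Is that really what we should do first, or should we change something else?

I first want to know whether this recipe can reach 35% at all, because milling can't cure a shortage of reagent. Each millilitre supplies 7 mmol of ammonium and, assuming a density near 1.2 g/mL, about 41 mmol of water. At six waters per struvite, that allows roughly 1.7 g of product in 2.7 g of paste. Other hydrates and falling pH would lower that ceiling, but 10% is far below it.

Am I expecting behaviour that belongs to a different powder? Magnesia cements react quickly even when fairly coarse, but sintered Mg3(PO4)2 dissolves much more slowly, and cement powders made from it are typically finer than 45 µm. Grinding can also create reactive, disordered surfaces. The unreported milling could therefore matter through both area and damage, and further dry milling moves both in the right direction. Sluggish setting with abundant unreacted starting material fits that explanation.

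I could lower the sintering temperature, but the powder is phase pure, and I would risk losing that. Syringing a coarse paste can separate liquid from solid, though the extruded portion should then be richer in solution, which would hardly starve the reaction. Drying during the cure is unlikely at 100% humidity.

Could the analysis be missing product? Rietveld fractions ordinarily count only crystalline material, and struvite can become amorphous when heated. A humid cure at 37 °C gives me little reason to suspect such a large loss, however, and an analytical error wouldn't explain the slow set.

I'm fairly confident that dissolution is limiting, though less sure that finer powder will land on 35%. I would dry-mill the same sintered batch to about 10 µm and repeat with everything else unchanged.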